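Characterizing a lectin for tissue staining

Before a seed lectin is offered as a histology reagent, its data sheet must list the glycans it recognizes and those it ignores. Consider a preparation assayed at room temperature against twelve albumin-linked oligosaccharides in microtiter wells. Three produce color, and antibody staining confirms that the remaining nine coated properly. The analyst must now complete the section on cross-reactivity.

A lectin encounters a glycan together with its linker and support, and changing these can reveal binding that was previously undetectable. Successful coating therefore does not establish accessibility.

Assay all twelve on polyacrylamide and albumin in parallel, correcting each for its own bare carrier. Include an incubation at 4°C, which may expose weak interactions, and seek corroboration from glycosyltransferase-transfected cells alongside empty-vector controls. List a glycan as undetected only after all four carrier and temperature combinations fail with functioning controls. If the cells suggest otherwise, leave it unresolved. Label binding confined to one carrier as presentation-dependent.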